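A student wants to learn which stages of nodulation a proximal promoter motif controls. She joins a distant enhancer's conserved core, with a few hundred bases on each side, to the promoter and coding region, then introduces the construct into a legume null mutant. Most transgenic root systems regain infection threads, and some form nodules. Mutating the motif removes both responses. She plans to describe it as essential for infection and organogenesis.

Question 1: Why is her conclusion premature?

Answer: A closely trimmed enhancer may barely support nodulation, making an otherwise dispensable motif look essential.

Question 2: What should she do next?

Answer: She should retest the intact and mutated promoters with several kilobases of native enhancer region, scoring threads and nodules separately. For Lotus NIN, about 5 kb around the cytokinin-element core rescues better than 1 kb. Other loci need their own comparison.

Question 3: What would overturn her interpretation?

Answer: Nodules forming with the longer enhancer despite the mutation would show that organogenesis can proceed without the motif.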